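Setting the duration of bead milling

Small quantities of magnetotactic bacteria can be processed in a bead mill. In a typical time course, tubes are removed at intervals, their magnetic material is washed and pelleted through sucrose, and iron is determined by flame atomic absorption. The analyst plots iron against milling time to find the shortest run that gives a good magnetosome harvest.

Compare iron only where cell counts before and after milling show nearly complete lysis and electron microscopy shows a cell-free product. Otherwise, disrupt and purify again. Whole cells can survive both purification steps, and magnetite may account for only 25–45% of their iron, so brief milling can look deceptively productive. The fractional excess is k × u / [f × (1 − u)], where u is the unbroken fraction, f the magnetite share, and k cell recovery relative to magnetosome recovery. At 90% lysis and equal recovery, this unvalidated estimate gives roughly 25–45%.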